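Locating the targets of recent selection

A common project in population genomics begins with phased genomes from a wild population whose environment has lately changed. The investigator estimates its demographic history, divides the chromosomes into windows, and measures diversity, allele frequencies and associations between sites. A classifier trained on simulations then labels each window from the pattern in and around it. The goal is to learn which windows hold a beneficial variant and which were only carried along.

A hard sweep still in progress leaves one common haplotype among diverse others, much as a finished sweep does on its flanks. This is probably why classifiers trained only on finished sweeps usually call it linked, however well centered it is. Despite the surviving diversity, soft calls are rare. A linked label therefore cannot exclude direct selection.

The remedy is to extend the usual five classes with partial hard, partial soft and their two linked counterparts. Simulate about 2,000 examples of each under the population's history, ending partial sweeps at frequencies of 0.20 to 0.99. Put selection in the middle of 11 subwindows, or randomly off center for linked classes. Reproduce the data's missing sites and polarization errors, normalize diversity, spectrum, linkage and haplotype statistics across subwindows, and train a convolutional network.

Most partial hard sweeps then become detectable, while the original classes suffer little. Partial soft sweeps remain difficult, and very low diversity reduces accuracy. Because findings vary among groups, confirm the gain against a five-class model using simulations withheld from training.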